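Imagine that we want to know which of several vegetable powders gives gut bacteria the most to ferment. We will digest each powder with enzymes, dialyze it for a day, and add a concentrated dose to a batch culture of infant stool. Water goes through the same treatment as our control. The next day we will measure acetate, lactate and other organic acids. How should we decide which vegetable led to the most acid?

Cultures like these often differ in acids at the very first sample, even after long dialysis. Subtracting the control's final concentration leaves that head start in your answer, so a vegetable can come first without gaining the most. Sample every vessel, including the control, immediately after inoculation. For each acid, subtract the vessel's starting concentration from its final one, and then subtract the control's change. That gives you net change, since bacteria also consume acids. Compare the vegetables on this figure, and report their starting values beside it.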